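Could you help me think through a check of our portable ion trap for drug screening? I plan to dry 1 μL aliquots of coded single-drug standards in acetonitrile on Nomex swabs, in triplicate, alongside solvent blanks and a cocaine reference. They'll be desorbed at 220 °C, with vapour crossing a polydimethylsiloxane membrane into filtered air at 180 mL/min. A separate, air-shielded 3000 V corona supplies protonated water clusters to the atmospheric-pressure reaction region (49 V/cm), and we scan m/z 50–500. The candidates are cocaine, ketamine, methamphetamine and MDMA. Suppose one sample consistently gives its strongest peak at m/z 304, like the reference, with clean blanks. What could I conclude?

You could conclude that the coded sample is cocaine, given that it is one of those four single-drug standards.

Protonated water clusters readily transfer a proton to these basic amines, so each should appear mainly as its protonated molecule. Cocaine has a molecular mass of about 303 and gives m/z 304. Ketamine would give 238, with a chlorine isotope partner at 240, MDMA would give 194, and methamphetamine would give 150. An ion trap separates these easily, and none of the other three has an ordinary adduct or dimer at 304.

Could the heat or the corona break the drugs up before they are measured? Brief desorption at 220 °C is a normal way to vaporise them, and the discharge is separate from the sample, which is ionised by gentle proton transfer at atmospheric pressure in a weak field. Some cocaine may lose benzoic acid to give a peak at m/z 182, but your strongest peak being 304 in both sample and reference shows that plenty survives intact. Fragmentation would also move the lighter candidates to lower masses, further from 304, so it cannot produce this match.

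The clean blanks argue against background or carryover from the reference, and the triplicates show that the signal is repeatable. You can record that sample as cocaine and count it as a correct identification once the code confirms it.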